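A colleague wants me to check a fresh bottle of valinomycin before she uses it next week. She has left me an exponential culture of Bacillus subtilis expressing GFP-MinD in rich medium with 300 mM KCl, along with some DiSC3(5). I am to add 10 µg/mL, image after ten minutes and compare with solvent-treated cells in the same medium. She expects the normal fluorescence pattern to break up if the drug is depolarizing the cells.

Expecting a protein to let go would mislead me with MurG, which apparently binds without the potential and follows fluid domains into large foci. This strain reports MinD, however, and MinD does need the potential for normal membrane binding. Her expectation is right, so I'll proceed as planned. I'll look for loss of the usual signal at the poles and septa, whether it turns diffuse or patchy. If the control keeps its pattern and DiSC3(5) also indicates depolarization, I'll tell her the bottle works.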